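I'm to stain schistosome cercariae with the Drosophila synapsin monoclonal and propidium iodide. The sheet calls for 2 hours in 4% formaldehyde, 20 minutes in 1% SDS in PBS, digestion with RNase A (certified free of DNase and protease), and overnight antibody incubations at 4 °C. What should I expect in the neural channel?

An enzyme ahead of the antibody makes me pause. Digestion can take away the very thing being sought, leaving it looking naturally absent. In cercariae, Proteinase K weakens synapsin staining, probably by cutting up the epitope, and often erases neural tubulin labeling while flame cells stay bright.

But that requires something that cleaves protein. My only enzyme removes RNA so that the propidium iodide shows nuclei cleanly, and it carries no protease. The resemblance ends at the word "digestion".

I expect a cephalic neuropil ringed by nuclei, cords and commissures in the head, and two cords down the tail. Synapsin calls for long fixation and detergent without Proteinase K, which the sheet already provides. I'll run it as written, with the 2-hour fix, 20 minutes of SDS and the RNase.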